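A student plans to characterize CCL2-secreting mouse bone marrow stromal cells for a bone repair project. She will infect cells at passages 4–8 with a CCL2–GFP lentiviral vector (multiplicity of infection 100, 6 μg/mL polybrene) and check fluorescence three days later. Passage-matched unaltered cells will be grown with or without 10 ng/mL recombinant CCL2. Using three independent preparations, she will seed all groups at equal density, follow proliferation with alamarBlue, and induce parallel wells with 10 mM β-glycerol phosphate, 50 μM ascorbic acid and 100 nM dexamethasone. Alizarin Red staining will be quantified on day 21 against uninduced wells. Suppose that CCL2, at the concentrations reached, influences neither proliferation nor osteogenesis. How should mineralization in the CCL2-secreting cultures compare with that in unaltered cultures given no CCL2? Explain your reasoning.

Only the CCL2-secreting cells receive virus and polybrene, and there is no GFP-only vector group, so it is worth asking whether transduction itself could alter mineralization. To do so, it would have to leave substantially fewer cells during induction or cause a lasting change in their ability to differentiate.

A multiplicity of 100 sounds high, but titres are normally measured on easily infected cell lines, and primary mouse stromal cells are transduced much less efficiently. Polybrene at 6 μg/mL is an ordinary dose. It can slow stromal cell growth, but the groups are seeded at equal density, which evens out any losses during infection, and most mineral is deposited late in the 21 days, after the cultures are confluent. A modest growth lag should therefore have little effect, and a large one would be visible with alamarBlue. Stromal cells also generally keep their osteogenic capacity after lentiviral transduction and GFP expression.

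**Mineralization should therefore be about the same in the CCL2-secreting and untreated, unaltered cultures.** Both are passage-matched and receive the same stimuli: dexamethasone promotes osteoblast differentiation, ascorbic acid supports collagen matrix production, and β-glycerol phosphate supplies phosphate for the mineral. Since CCL2 affects neither proliferation nor osteogenesis here, secreting it adds nothing to that response.

On day 21, both groups should show Alizarin Red staining clearly above their uninduced wells, with similar values within the variation among the three preparations. The cultures given 10 ng/mL recombinant CCL2 should mineralize to a similar extent too.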